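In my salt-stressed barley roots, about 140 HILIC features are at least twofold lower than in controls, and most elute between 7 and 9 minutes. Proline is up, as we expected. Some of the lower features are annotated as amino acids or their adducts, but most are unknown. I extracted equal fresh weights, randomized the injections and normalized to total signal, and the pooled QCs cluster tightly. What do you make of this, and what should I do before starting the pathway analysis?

I suspect much of that decrease is ion suppression. Salt-stressed roots carry a lot of sodium and chloride, which elute as bands in HILIC, and so many features falling in one window points to the measurement. Tight QCs can't exclude this, since each contains the same averaged salt load.

Normalization may add to it, because salt clusters and proline can inflate total signal and push everything else down, though that would affect the whole run. Some changes may also be real, as related metabolites elute together.

First, inspect the raw data between 7 and 9 minutes for salt clusters (sodium formate gives a series spaced by 67.987) and higher sodium adduct to protonated ratios in stressed samples. Use ratios because even sodium adduct areas may fall with more salt, if suppression outweighs the extra sodium. Then spike separate control and stressed pools equally with labelled amino acids eluting inside and outside that window, and run them neat and diluted fivefold and tenfold. Weaker spikes in the stressed pool and group differences that shrink on dilution indicate suppression. Differences that persist with equal spike responses are probably biological.

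If it is suppression, rerun everything at a dilution where the spikes agree, or use another column or derivatization for that window. Before pathway analysis, remove salt clusters, collapse adducts to one entry per compound, use probabilistic quotient normalization and keep only confident annotations. Check dry to fresh weight ratios too, because salt stress changes water content.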